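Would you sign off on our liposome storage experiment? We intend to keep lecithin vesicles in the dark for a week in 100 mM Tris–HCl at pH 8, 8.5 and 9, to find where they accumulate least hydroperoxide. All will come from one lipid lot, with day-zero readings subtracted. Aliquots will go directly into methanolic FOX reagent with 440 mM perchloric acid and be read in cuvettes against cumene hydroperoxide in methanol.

Peroxide already present in the lecithin would be most people's first worry, but a single lot and day-zero subtraction deal with it.

I would hold off because the storage medium goes into the assay along with the thing being measured. A treatment that is still present at readout has two ways to change the signal: it can alter the amount of analyte, or the response to it. Standards in a separate solvent can't tell you which has happened.

In Tris, the FOX response to cumene hydroperoxide climbs substantially with sample pH, roughly doubling between 8 and 10. I can't promise the same for phospholipid hydroperoxides in vesicles, particularly as the mechanism is unknown. If it holds, though, your pH 9 samples will look more oxidised than they are relative to pH 8, and you could reject a perfectly good storage condition.

Don't rely on the reagent's acid to erase the differences between buffers, because FOX sensitivity can depend on them even at 440 mM. Prepare standards and a blank in each of the three buffers, from the storage batches at 100 mM, with the same sample-to-reagent ratio as the vesicles. Use a phospholipid hydroperoxide standard if possible, since its three slopes should show whether your analyte is affected. Do this on both measuring days, convert each reading with its matching slope, and then subtract the day-zero concentrations and rank the conditions.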